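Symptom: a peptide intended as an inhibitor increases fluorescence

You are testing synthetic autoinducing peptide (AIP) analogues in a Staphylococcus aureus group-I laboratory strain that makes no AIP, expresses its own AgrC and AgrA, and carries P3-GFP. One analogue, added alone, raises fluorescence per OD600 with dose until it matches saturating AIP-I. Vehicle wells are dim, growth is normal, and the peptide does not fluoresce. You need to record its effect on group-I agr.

Record it as an agonist. An increase would be ambiguous if AgrC and AgrA had been transplanted into Bacillus subtilis, where some native inhibitors activate on their own and basal AgrA activity can compress the response. Your receptor is working in its own species, so that concern does not apply.

Calculate activation as (sample − vehicle)/(AIP-I − vehicle) from blank-corrected fluorescence per OD600. Fit the dose–response curve, then report the EC50 and maximum relative to AIP-I. You do not need a second host to make this call.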